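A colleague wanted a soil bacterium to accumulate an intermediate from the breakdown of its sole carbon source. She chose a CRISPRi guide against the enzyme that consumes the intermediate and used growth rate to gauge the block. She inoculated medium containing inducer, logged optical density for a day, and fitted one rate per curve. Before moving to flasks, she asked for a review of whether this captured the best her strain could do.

This design may understate the block, chiefly because inducer was present during lag. When the target is needed to use the only substrate, weakly repressed cells may come to dominate. Inducing after growth starts can cut the minimum rate by almost half again and may improve product yield. Support for this is limited and the explanation is tentative, so she should run both schedules side by side.

She should start washed, uninduced exponential cells at OD600 0.1, read every 15 minutes, and give the same dose when ln(OD) first rises linearly. More than an eightfold increase in blank-corrected OD must remain, allowing three doublings for existing enzyme to thin out. The whole run should last at least 24 hours.

Her single fit would blur the delayed response. She should find the lowest post-induction slope of ln(blank-corrected OD) in sliding windows, then compare it with the pre-induction rate and an induced non-targeting control at similar density. After confirming glucose rescue, she can move to flasks and measure the intermediate directly under both schedules.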